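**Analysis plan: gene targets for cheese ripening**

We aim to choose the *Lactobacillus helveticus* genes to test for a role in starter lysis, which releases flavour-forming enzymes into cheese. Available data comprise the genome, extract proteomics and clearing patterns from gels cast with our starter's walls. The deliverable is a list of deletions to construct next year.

Target selection will wait until extracts are retested on autoclaved cells of a less cross-linked starter derivative, because enzymes invisible on normal walls would otherwise be omitted. We will seek this derivative among class A penicillin-binding protein mutants and verify it by muropeptide analysis. Unrelated strains will be avoided as potentially poorer substrates. Stripped and unstripped cells will both be used, since polymer removal can eliminate or increase activity. Matched parental preparations will test the benefit, whose support is limited to one enterococcal enzyme. Hydrolases identified at any band position will become deletion candidates.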